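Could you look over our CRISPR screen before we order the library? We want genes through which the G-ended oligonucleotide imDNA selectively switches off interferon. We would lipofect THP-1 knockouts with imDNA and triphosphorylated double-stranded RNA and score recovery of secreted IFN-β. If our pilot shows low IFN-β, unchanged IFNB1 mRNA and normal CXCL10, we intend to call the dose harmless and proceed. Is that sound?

Clearing a dose by CXCL10 is common, but here CXCL10 stays normal while viability falls and a global translational shutdown suppresses interferon. You could end up screening for modifiers of toxicity.

First run MTT at 20 hours. Because the mRNA persists, also pulse with 1 µg/ml puromycin for 10 minutes at 6 hours and immunoblot against total protein. Compare untreated cells, RNA plus imDNA, RNA plus a T-ended control, and cycloheximide. If viability or translation falls, abandon the premise of selective inhibition and redesign the screen before ordering.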